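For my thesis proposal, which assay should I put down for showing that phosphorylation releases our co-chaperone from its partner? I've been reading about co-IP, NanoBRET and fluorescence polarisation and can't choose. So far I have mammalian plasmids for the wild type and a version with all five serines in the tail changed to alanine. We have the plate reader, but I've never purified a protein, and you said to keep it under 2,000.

Put down co-IP. It uses the plasmids you have, needs no protein purification and should fit a budget of 2,000, provided the lab already runs westerns. Allow roughly 1,000 to 1,500 for beads, antibodies, phosphatase and inhibitors, plus a few hundred for mutagenesis, and check local prices.

Include two or three partial mutants from the start. Changing all five serines might itself loosen binding, so 5A could look normal even if phosphorylation drives release. Mutate the likeliest sites together, judged by conservation and kinase consensus, or use overlapping subsets if none stand out. Add a matching glutamate mimic for the likeliest subset.

Transfect wild type, each mutant and empty vector, starting with one 10 cm dish per condition. After 24 to 48 hours, lyse cold in buffer containing 150 mM NaCl, 0.5% NP-40, and protease and phosphatase inhibitors. Pull down the co-chaperone, adding a small tag away from the tail if needed, and blot for the endogenous partner. Quantify partner relative to recovered bait in at least three independent experiments. If the partner is Hsp70 or Hsp90, keep nucleotide conditions consistent, since they can change binding.

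Follow up whichever alanine mutant retains most partner. Your model predicts increased binding only if the wild type is substantially phosphorylated, so check that early on a Phos-tag gel. If you know the kinase, activating or coexpressing it should reduce wild-type binding, while inhibiting it should increase binding, with the mutant less affected. Also treat lysate with lambda phosphatase, omitting phosphatase inhibitors, to see whether wild-type binding rises. To show release itself, add bought kinase and ATP to washed complexes on beads and look for partner in the supernatant, using mutant and no-ATP controls.

Name NanoBRET as your fallback if the complex doesn't survive washing, or if you need kinetics in living cells. It requires new fusions of both proteins, detection reagents and suitable filters, so check your reader first. Fluorescence polarisation is best for comparing the affinities of phosphorylated and unmodified tail peptides, but it needs purified partner, and multiply phosphorylated peptides could swallow your budget.

For the proposal, you could write: "I will test whether tail phosphorylation releases the co-chaperone from its partner by quantitative co-immunoprecipitation of wild-type, partial alanine, 5A and phosphomimetic proteins under conditions that promote or remove phosphorylation."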